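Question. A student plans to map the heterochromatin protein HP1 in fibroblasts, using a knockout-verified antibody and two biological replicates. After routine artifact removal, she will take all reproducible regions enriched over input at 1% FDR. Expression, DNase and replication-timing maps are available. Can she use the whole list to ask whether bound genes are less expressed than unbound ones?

Model answer. Cross-reactivity is the first concern with most ChIPs, but the knockout control addresses it. The analysis does rest on accepting every significant hit, and significance alone cannot promise validation. For factors confined to open DNA, peaks outside DNase-sensitive regions largely fail retesting, for unknown reasons, and should be removed before genes are assigned.

That argument requires closed chromatin to be an implausible home for the protein. HP1, however, binds methylated H3K9 in compact chromatin, so inaccessible sites are expected. Demanding DNase overlap would discard real binding and bias her sample towards active genes. She should keep the full reproducible list, identify the genes that it covers, and compare their expression with that of unbound genes as planned.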